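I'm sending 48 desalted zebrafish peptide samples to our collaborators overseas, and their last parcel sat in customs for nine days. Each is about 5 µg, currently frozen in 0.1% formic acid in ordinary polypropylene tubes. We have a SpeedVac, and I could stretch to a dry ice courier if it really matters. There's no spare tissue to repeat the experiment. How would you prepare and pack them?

I'd dry them in the SpeedVac and ship them at ambient temperature by tracked express courier. Desalted peptides kept dry and dark are stable for weeks, so nine days in customs should be fine. Dry ice usually lasts only a few days, after which frozen samples would be sitting in warm solution.

Dry them in their current tubes, provided the caps seal well, since transferring 5 µg adds another chance for loss. Use little or no heat and stop once they're dry, as prolonged drying can make them harder to redissolve. You probably won't see a pellet. Close the tubes promptly, secure the caps with Parafilm, and put them in a labelled cryobox inside two sealed bags with fresh silica gel. Keep that frozen until collection, then pack it in a padded, rigid carton.

Because there's no spare tissue, a lost parcel is the bigger risk. If your collaborators can work with 2.5 µg, which is normally enough for two or more nanoLC injections, move half of every sample into a low-binding tube before drying and keep that set at −80 °C. Treat all 48 identically. If they need everything, send the second set after the first arrives.

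Ship on a Monday or Tuesday, avoiding holidays at either end. Have the recipient confirm import requirements beforehand, since animal-derived material can need a permit, and ask what held up the last parcel. Describe the contents as purified, non-infectious zebrafish peptides for research only, and both enclose and email the sample map. I'd pay for cold shipping only if you're studying an unusually labile modification, and then still send them dry, with a courier that replenishes the ice during customs holds.

Ask your collaborators to freeze them on arrival and let the tubes reach room temperature before opening. They should spin them briefly, add 10 to 20 µL of 2% acetonitrile with 0.1% formic acid, then vortex and bath sonicate for five minutes.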